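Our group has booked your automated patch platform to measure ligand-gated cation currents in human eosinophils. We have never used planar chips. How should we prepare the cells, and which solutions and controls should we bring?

Bring eosinophils isolated that morning by negative magnetic selection, ideally over 95% viable and free of clumps, since chips catch debris as readily as cells. Aim for 2 to 3 million per mL, at room temperature in calcium-free saline. Confirm the volume with us beforehand, as yields are often limiting.

- For the bath, use (mM) 140 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 5 glucose and 10 HEPES, pH 7.4.
- Internally, try 110 CsF, 10 CsCl, 10 NaCl, 10 EGTA and 10 HEPES, pH 7.2. Fluoride helps sealing but disturbs calcium and G protein signalling, so bring a fluoride-free version too.
- For controls, bring vehicle, a reference agonist, a selective antagonist and a cell line expressing your receptor.

Plan the first session as a sealing pilot on small-aperture chips.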